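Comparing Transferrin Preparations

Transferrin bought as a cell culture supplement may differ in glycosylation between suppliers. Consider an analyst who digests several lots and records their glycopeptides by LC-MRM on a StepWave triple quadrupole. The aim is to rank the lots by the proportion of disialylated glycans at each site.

Heated electrospray can strip sialic acid during spraying and drying, so lowering cone voltage may change nothing while losses continue. Measure F = D/(D + P), where P is the parent area and D is the coeluting area lacking one sialic acid, with the native smaller form resolved. Vary desolvation temperature, desolvation gas flow and capillary voltage together factorially, expecting most benefit from lowering the first two. Choose minimal F with adequate signal. Because this behavior is not established for every peptide or source, also check whether F responds to cone voltage and offset.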